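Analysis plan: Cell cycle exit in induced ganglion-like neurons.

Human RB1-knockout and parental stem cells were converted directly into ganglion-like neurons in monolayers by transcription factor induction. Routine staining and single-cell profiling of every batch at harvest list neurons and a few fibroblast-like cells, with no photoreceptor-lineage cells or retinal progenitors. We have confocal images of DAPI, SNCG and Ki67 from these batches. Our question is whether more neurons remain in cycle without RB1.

We will score SNCG with Ki67 in the conventional way. That pairing misleads in RB1-deficient human retinal organoids, where dividing cone precursors also stain for SNCG and must be excluded with a cone marker in the same cell. Our cultures share the genotype but contain no photoreceptor lineage at harvest. There are no cone precursors to miscount, so the existing three channels are sufficient.

An observer blinded to genotype will count systematically sampled fields, using thresholds fixed beforehand from staining controls. Each SNCG-positive cell body will be assigned to its own nucleus, and that nucleus will be scored for Ki67.

The cycling fraction will be the number of cells positive for both SNCG and Ki67 divided by the number positive for SNCG. We will also estimate neurons per well, so that changes in other cells do not distort abundance.

Independent differentiations will serve as replicates. We will report the difference between genotypes with a confidence interval, and read a higher knockout fraction as more ganglion-like cells being in cycle.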